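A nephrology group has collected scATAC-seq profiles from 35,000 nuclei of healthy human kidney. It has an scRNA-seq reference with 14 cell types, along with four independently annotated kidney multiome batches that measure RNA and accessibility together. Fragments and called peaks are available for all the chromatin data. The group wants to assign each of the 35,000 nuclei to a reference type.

**1. Which accessibility features should the group try first, and why?**

It should begin with gene activity scores, using the multiome as a bridge between reference and query. Peaks look attractive because they preserve distal enhancers and a bridge requires no common features. However, a nucleus yields fragments at only a small fraction of peaks. Aggregation reduces this sparsity, which appears to matter more for classification than the detail lost.

**2. How does it get from fragments to labels?**

First, count fragments over each gene body plus 2 kb upstream. Use identical coordinates and normalization to obtain Z_bridge and Z_query.

Second, build a 14-column matrix Y, with +1 for each reference cell's own type and −1 elsewhere. Fit the partial least squares (PLS) regression Y ≈ X_ref B on normalized RNA, beginning with 14 components and tuning by cross-validation.

Third, apply B to the multiome RNA and rescale X_bridge B to obtain scores S. Leave them continuous and fit another PLS regression, S ≈ Z_bridge C.

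Finally, rescale Z_query C and assign each nucleus the type with the largest score. If the scores will also be clustered, setting negatives to zero usually helps.

**3. How can it tell whether this was the right choice for kidney?**

The group should map the reference and multiome annotations to common categories, use each of the four batches as the bridge in turn, and predict the other three from ATAC alone. For both genes and peaks, it should calculate balanced error, the average of the per-type misclassification rates. The same procedure can select the normalization.

This matters because the evidence is narrow, particularly for fine subtypes, and sparsity remains an untested explanation. Deeper sequencing, better peak selection or states that differ chiefly at enhancers could favour peaks, which are needed anyway to study particular regulatory elements.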